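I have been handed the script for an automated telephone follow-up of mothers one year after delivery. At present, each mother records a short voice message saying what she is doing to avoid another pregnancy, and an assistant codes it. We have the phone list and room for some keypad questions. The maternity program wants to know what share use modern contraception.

I should follow the recording with a keypad question describing each method, asked of every mother, using the past month throughout. Voice messages alone could miss substantial modern use, since naming implants and injectables sometimes doubles their reporting. Modern gains can match traditional ones when I count everything, and should be larger when I count only each mother's most effective method.

Evidence from different groups is mixed, and automated calls may differ. I will pilot the script, compare prevalence with and without the keypad answers, and request insertion or injection dates to check for overreporting.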